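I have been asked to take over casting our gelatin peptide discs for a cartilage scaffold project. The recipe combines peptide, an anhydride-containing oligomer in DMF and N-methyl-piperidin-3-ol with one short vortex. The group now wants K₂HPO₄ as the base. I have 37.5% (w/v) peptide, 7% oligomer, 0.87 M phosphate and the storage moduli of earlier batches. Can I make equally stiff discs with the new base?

My first thought is to swap the bottles and carry on, but I need to consider what happens in the tube. Concentrated phosphate produces a white precipitate where it meets the peptide, probably by local salting out. Mixing redissolves it. If the oligomer is already there, though, the network starts forming in a patchy mixture, and I get weak, uneven discs. Putting phosphate in last should have the same flaw. The solid has to be gone before the reaction starts, so the oligomer goes in last.

1. I will pipette 40 µL of phosphate into 160 µL of peptide, giving 30% peptide and 174 mM phosphate. Cloudiness is no reason to use less, since the base keeps the amines unprotonated and reactive.
2. I will mix thoroughly for at least 30 s and keep going until the liquid is completely clear. This is the step that matters most.
3. Only then will I add 200 µL of oligomer and start the timer. The gel will contain 15% peptide and 87 mM phosphate.
4. I will vortex for 5 s and fill the mould straight away.

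Setting should take about three times as long as before, with roughly seven minutes to reach a storage modulus of 1 kPa at 20 °C. That tells me neither how long I can pour nor when curing ends, so I will use a test disc to fix my timings.

To answer the group's question, I will cast organic-base controls alongside, wash both sets, and compare swollen storage modulus, water content and salt-corrected dry mass. They should be broadly similar, but the evidence for this order is narrow, so I need those controls. If a disc is soft, I will first ask whether its premix really cleared. I will not reach for K₃PO₄, which tends to give weaker gels even when premixed.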